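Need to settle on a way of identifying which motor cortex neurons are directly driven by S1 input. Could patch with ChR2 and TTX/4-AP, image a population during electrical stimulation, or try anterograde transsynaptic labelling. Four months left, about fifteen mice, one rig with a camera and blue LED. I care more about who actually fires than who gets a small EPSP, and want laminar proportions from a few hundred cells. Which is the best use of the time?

I'd use population imaging, but drive the S1 axons with ChR2. Electrical stimulation also recruits passing fibres and backfires M1 cells projecting to S1. TTX/4-AP patching establishes connections but abolishes spiking, and transsynaptic labelling says nothing about firing.

1. Add a green or yellow LED and filters for a red indicator, since blue imaging light would activate ChR2.
2. Inject three pilot mice with ChR2 in S1 and jRGECO1a across the depth of M1, and allow three to four weeks. Check for retrograde ChR2 expression in M1 somata.
3. Use about nine mice for imaging, giving ten single 1 to 2 ms flashes per intensity, 20 seconds apart. Watch for network bursts with a layer 5 field electrode. They may start below the threshold for most direct firing, so dimming the flash to avoid them could lose the cells you want.
4. Repeat in 4 mM calcium, 4 mM magnesium and 50 µM D-APV to limit polysynaptic firing. Map here, at a strong intensity where bursts are gone but the early field response is preserved. Report responders per layer as a fraction of cells responding to high potassium. The divalents raise threshold, so counts will be conservative. Add NBQX to expose nonsynaptic signals, including jRGECO1a's blue light artefact.
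5. Use the last three mice to patch some responders, checking for short, consistent spike latencies and then for input surviving TTX/4-AP, because imaging alone cannot prove direct drive.

If you can't add the LED, use GCaMP with electrical stimulation in slices that preserve the pathway, exclude cells that still respond under glutamate blockade, and accept weaker S1 specificity.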